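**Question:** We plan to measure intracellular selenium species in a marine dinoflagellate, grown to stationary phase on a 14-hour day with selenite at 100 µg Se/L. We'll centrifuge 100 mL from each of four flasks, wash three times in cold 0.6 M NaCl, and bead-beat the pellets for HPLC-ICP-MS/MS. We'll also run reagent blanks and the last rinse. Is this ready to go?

**Best answer:** You're assigning a location with a measurement that can't tell a cell's contents from its coating. Whenever neighbouring compartments go unresolved, one gets credited with the other's material. Microscopists meet this with two kinds of membrane pit: a protein on the rim of a clathrin pit can overlap an adjacent caveola in the image and be assigned to it.

Your neighbouring compartment is the cell surface. Saline dilutes trapped medium but leaves bound selenite, which then enters the extract. You'd conclude that the cells store more selenite, and convert a smaller share, than they really do. Your blanks won't reveal this, and nor will the last rinse, since bound selenite may never enter it.

So change the wash first. Put 25 mM sodium phosphate in all three washes, with 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5. This removes more selenite and largely spares the organic species. Spin each at 3,800 × g for 10 minutes at 4 °C, then freeze the final pellet in liquid nitrogen. Judge success from cell extracts after each wash, looking for selenite to level off while organic selenium stays steady.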